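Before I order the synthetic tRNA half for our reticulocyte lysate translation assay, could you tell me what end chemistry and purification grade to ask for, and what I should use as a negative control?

Assuming it's a 5′ half, order a 5′ monophosphate and 3′ hydroxyl, with RNase-free HPLC purification, sodium salt exchange and mass confirmation. Angiogenin leaves a 2′,3′-cyclic phosphate, but known inhibitory halves work without it. For a 3′ half, use a 5′ hydroxyl.

Your negative control should be a scrambled RNA with identical length, composition, ends and purification, without G runs or reporter complementarity. For Ala or Cys 5′ halves, add a mutant disrupting the terminal G run, which drives inhibition.

Order enough to titrate both from about 0.1 to 5 µM alongside a buffer-only reaction, since high RNA concentrations can inhibit lysate nonspecifically.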